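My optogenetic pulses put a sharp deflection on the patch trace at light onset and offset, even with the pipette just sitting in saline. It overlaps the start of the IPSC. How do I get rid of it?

That is almost certainly a photoelectric artefact from light hitting the Ag/AgCl pipette wire or bath ground, though electrical pickup from the light driver can look similar. To tell them apart, block the light at the fibre tip or source output and keep pulsing, with the pipette in saline. If the deflection disappears, it is the light. If it stays, it is electrical, which very brief spikes of opposite sign at onset and offset would also suggest.

For light, cover the holder and upper pipette with black tubing, and shorten the wire so that it sits well back from the tip while still touching the solution. Shade the ground pellet or move it away on an agar bridge. Rechloride patchy wires, and narrow the beam.

For pickup, move the driver and its cables away from the headstage, twist and shield the LED leads, and ground the shield at a single point. Better still, keep the source outside the Faraday cage and bring the light in by fibre.

Pulses of about 1 ms also help, because both transients then largely finish before the IPSC begins. If anything remains, average 20 to 50 sweeps just off the cell, with the same position and light settings, and subtract that. A template taken in gabazine at the end matches better, provided the cell expresses no opsin itself.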